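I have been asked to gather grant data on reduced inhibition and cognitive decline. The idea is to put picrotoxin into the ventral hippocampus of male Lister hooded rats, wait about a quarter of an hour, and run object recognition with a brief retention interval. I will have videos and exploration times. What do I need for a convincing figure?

First, I can't take "subconvulsive" on trust. In these rats, 150 or even 100 ng per side can set most of them shaking and make roughly a tenth seize, with nothing aversive in the task. They also investigate the samples less. Signs come 5–30 minutes after infusion, right across my session.

If preference drops, I'll have my suspicions about sampling and seizure activity, though recognition itself may be suffering. The index alone won't separate them.

Other labs' results are mixed, so I need my own saline comparison: half an hour of scoring signs, plus sampling time, line crossings and (novel − familiar)/(novel + familiar). If trouble appears, my first shot is a smaller dose with sampling equalized. Should the deficit outlast the confounds, with no hyperactivity, I'd bet it's real. Should it go, I may just have disinhibited too little.

Nor can I say that a brief interval bypasses the hippocampus, as dorsal muscimol lowers preference at one minute. I'll add it if the grant rests on hippocampal dependence.

I'll book the pilot first, and caption any deficit "reduced novelty preference," listing whichever confounds remain.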